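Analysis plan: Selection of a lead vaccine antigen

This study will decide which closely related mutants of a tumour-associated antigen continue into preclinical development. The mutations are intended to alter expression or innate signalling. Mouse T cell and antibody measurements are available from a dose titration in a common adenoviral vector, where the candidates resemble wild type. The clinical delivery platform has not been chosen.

No candidate will be eliminated on the adenoviral data alone. Potent vectors can mask differences across doses, possibly because dilution lowers the number of transduced cells without lowering their individual output. How widely this applies is uncertain.

Candidates will therefore also be compared as lipid nanoparticle mRNA, given intramuscularly twice. A pilot starting at 1.5 µg will place wild-type responses above background and clearly beneath adenoviral levels. Group size will follow n ≈ 16(s/log10 F)², with s the standard deviation of log10 responses and F the worthwhile fold gain, and will be increased for multiple comparisons.

Responses to wild-type antigen will be reported as mutant-to-wild-type ratios with confidence intervals, by platform. For mutations directed at antigen-presenting cells, surface antigen and viability will be compared 48 hours after transducing human dendritic cells, paired within six donors.

Candidates will advance if they win reproducibly in a sensitive comparison, fold correctly and are no worse in the eventual vector. They will be dropped if the sensitive comparisons also exclude an F-fold gain. Tumour protection will be tested separately.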